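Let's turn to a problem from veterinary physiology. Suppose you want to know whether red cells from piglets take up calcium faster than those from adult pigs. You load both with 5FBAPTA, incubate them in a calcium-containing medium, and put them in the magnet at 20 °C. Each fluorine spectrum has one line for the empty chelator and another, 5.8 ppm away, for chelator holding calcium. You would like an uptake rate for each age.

Now, does seeing two lines prove that there are two species? It doesn't, because a small molecule riding on a protein can give a signal so wide that you mistake it for baseline. That seems to happen to the calcium complex in human red cells, concealing something like a third of the calcium the chelator has caught. Pig cells are also packed with hemoglobin, so both of your rates could come out low.

Here is what you do. Rinse the cells in saline without calcium, burst them by freezing and thawing, and warm the probe to 37 degrees. Take a relaxed spectrum and look around 7.3 ppm. Whatever broad peak you find there goes in with the bound signal. Divide their combined area by the area of all three peaks, and multiply by the chelator concentration. The change per unit time is your net uptake.

Please don't borrow the human fraction. Its support is slim, and pigs may differ. Test each age group by letting calcium in with an ionophore and watching whether that third peak rises.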